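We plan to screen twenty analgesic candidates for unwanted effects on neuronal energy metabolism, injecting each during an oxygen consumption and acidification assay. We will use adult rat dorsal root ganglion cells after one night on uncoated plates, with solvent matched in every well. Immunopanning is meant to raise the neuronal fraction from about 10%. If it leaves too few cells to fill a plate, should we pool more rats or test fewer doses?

Solvent effects on mitochondria are the first thing most people would query, but your matched wells account for those.

Your shortage would come from discarding a population whose contribution has been judged only by its abundance. In a summed measurement, many tiny cells may count for less than a handful of very large ones. Here the tiny cells are glia and other supporting cells, and treating them as a major source of signal could cost you animals or dose coverage. Panning may also lose large neurons, whose drug responses you would then miss.

In this overnight preparation, non-neuronal cells can contribute minimally to both rates, probably because they are so much smaller. That includes acidification, despite the glycolytic reputation of glia. The evidence is narrow, so your next experiment should be unpanned cells with a direct check.

Spin the digest through 15% bovine serum albumin and plate in medium with 10% serum and cytosine arabinoside. Shortly afterwards, flush sister wells repeatedly with medium. Neurons grip plastic poorly, so look for a delay and wash number that remove them while sparing the others. Assay both sets together the next day, with identical injections, including your compounds. Then fix and stain with NeuN and DAPI, making sure that the washed wells are still well populated.

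Subtract background, divide washed rate by mixed rate, and divide again by the fraction of non-neuronal cells retained. Do this separately for each readout, at baseline and after injection. If those cells contribute too little to produce a change that you would call a hit, run the screen without panning.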